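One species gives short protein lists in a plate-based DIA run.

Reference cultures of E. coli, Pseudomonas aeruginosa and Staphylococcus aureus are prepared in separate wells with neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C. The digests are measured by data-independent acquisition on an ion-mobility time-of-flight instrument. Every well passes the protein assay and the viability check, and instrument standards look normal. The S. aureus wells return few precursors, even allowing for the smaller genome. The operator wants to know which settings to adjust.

An instrument can identify only the peptides that sample preparation delivers, and a sterile, protein-rich lysate can still deliver few. With S. aureus, brief TFA treatment can lose over half the identifications available from bead-beating. Success in neighbouring species does not validate it, so test lysis before retuning acquisition.

1. Make six aliquots of 2 OD units from one S. aureus culture, and process three with TFA.
2. Suspend the others in 500 µL of buffered 8 M urea without heating. Beat with 0.1 mm silica beads for three 45-second rounds at 6.5 m/s, separated by 90 seconds. Centrifuge, clean up by SP3 and digest.
3. Acquire equal peptide amounts identically, and search without match-between-runs.
4. Compare fully cleaved peptides, proteins with two or more peptides, and precision.

If bead-beating is clearly deeper, route this species through it and leave the other two on TFA. Harsher acid is no assured remedy, because it can hydrolyse proteins. Incomplete wall disruption is a suspected but unproven cause, and the gap may differ with strain and growth phase.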